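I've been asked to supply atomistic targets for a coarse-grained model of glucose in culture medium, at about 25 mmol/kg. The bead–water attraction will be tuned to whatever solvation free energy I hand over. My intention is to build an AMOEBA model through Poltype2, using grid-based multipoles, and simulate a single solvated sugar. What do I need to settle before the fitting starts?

Above all, I must restore the hydroxyl oxygen quadrupoles to their gas-phase size, dividing by 0.7 if my file carries that default factor. Otherwise the beads inherit hydration some 4–5 kcal/mol weaker than the conventional, though debatable, −25.5 kcal/mol. I'll calculate β-glucose both ways, changing nothing else. Full quadrupoles aggravate sluggish diffusion in syrups, so targets beyond 0.5 mol/kg would need checking against measured diffusion. This medium is far more dilute. Unless the default already reaches about −25, or restoration overshoots by several kcal/mol, I'll hand over the unscaled targets.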